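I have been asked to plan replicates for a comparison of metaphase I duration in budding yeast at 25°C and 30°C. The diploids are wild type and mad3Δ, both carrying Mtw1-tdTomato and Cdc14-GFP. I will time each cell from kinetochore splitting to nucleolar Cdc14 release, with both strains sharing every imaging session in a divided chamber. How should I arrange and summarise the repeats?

Day-to-day variation in sporulation is the obvious worry, but shared sessions keep it from masquerading as a strain difference.

More interesting is that one signal defines my endpoint in a mutant. Indicators mislead when something besides their target produces them, as when gut bacteria lacking a bile acid pathway probably supply similar genes and make stool samples look positive. Here, cells would have to release Cdc14 ahead of anaphase. That happens often in mad2Δ and mad1Δ, where release can precede even kinetochore splitting, bulk Rec8 loss must be scored instead, and a slow approach to metaphase needs its own timing.

My mutant, however, is mad3Δ. It keeps the wild-type order of events, and release remains a reasonable anaphase I marker. I will score as planned, start with three independent sporulations per temperature, and compare the strains' median durations within each session, treating cultures as the replicates.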